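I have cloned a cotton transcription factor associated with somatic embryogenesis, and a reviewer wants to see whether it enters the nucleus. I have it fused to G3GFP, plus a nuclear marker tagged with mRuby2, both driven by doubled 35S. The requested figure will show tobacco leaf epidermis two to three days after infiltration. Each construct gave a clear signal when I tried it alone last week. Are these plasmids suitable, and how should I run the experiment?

Yes, use the plasmids you have. These tags cause trouble when stably transformed cotton is regenerated: G3GFP turns pale in somatic embryos and mRuby2 becomes barely detectable, even though other variants stay bright under the same promoter. Your images will come from infiltrated tobacco leaves, where both are bright and where you have already seen them work. A standard localization experiment will do.

1. Grow separate Agrobacterium cultures for the fusion and the nuclear marker. Resuspend them in your usual infiltration buffer, and mix them so that each ends up at the density that worked last week.
2. Infiltrate expanded leaves on several healthy plants. Include patches with each construct alone, an empty vector, and free G3GFP together with the nuclear marker.
3. After two to three days, mount leaf pieces in water and examine the lower epidermis by confocal microscopy, away from the syringe wound.
4. Scan green and red sequentially, with emission windows that exclude most chlorophyll fluorescence. Use the single-construct patches to check for bleed-through and the empty vector to establish background. Avoid saturation, then keep the settings fixed.
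5. Choose intact cells with moderate expression of both constructs. Outline each nucleus in the red channel, and compare background-subtracted green intensity there with that in the cytoplasm.
6. Make the same measurement for free G3GFP. It diffuses into nuclei on its own, so a claim of enrichment needs a higher nuclear-to-cytoplasmic ratio for your fusion. If the two patterns look alike, use an anti-GFP western blot to check that the fusion is intact.
7. Repeat the infiltration on separate days, and present green, red, merged and bright-field panels with scale bars.

State in the legend that the images show transient expression in tobacco epidermis. Consistent enrichment of the fusion in marked nuclei will answer the reviewer's question.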